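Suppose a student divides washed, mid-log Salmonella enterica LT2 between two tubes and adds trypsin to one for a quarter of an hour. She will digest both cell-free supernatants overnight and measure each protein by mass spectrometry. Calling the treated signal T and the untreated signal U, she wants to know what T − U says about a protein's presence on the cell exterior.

Ignoring lysis, write T = S + a and U = b, where S is clipped surface protein and a and b are recovered secreted protein. Then T − U = S + (a − b), which equals S only if a = b.

In live Salmonella enterica, secreted FlgM and, depending on strain, Sip proteins appear with trypsin while U is undetectable. Either term could be responsible, so the difference cannot establish location.

Therefore, compare known secreted proteins between tubes, report trypsin-only ones as showing protease-dependent recovery, and confirm surface candidates by an independent method.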